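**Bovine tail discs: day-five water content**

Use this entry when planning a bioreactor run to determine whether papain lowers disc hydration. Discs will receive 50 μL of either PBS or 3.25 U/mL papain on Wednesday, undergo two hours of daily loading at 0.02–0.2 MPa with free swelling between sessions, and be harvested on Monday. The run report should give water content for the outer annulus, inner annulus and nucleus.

1. **Reserve a day 0 disc from every tail.** Allocate all discs randomly, and sample this one on Wednesday without injection or loading. PBS outer annulus can swell, making papain tissue seem dehydrated when it is still near fresh values.

2. **Check for swelling in our setup.** The finding differs from lab to lab, so compare fresh and PBS discs from about five animals before fixing the run size.

3. **Wash uniformly and harvest after overnight recovery.** Soaking and recent compression both alter tissue water.

4. **Weigh about 50 mg per region without delay.** Small pieces dry quickly in air. Lyophilize to constant mass, then record 100 × (wet − dry)/wet as percent water.

5. **Assay tissue and medium for glycosaminoglycan.** Substantial digestion can leave hydration almost unchanged.

6. **Analyze each region across all three groups.** Account for animal and adjust intervals for multiple comparisons. PBS shows the treatment effect in culture, while day 0 reveals which group moved.

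7. **Put both comparisons in the report.** Write "dehydrated relative to fresh tissue" only for regions below day 0.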